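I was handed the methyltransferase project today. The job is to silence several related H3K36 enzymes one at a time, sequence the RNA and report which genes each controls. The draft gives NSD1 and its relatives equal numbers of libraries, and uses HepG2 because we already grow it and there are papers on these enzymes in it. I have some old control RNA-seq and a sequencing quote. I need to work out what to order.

The pairing of NSD1 with HepG2 stops me. That transcript is barely present in this line, around a hundredth of TBP or lower. With nothing to deplete, I would probably collect noise and siRNA side effects, then mistake an unchanged histone mark for redundancy.

So the library order waits. I'll convert every target to parts per million, taking 1,000,000 times its value over the protein-coding total, in our controls and an independent dataset. Anything under roughly 1 gets flagged.

Next I need primers, antibodies and a line known to express each enzyme, because our own stock decides this. I'll run westerns and RT-qPCR, reading raw Ct values against a reaction without reverse transcriptase. Percentage knockdown near background would tell me little.

Do the papers let me skip this? No, because whether those phenotypes reflect different stocks, residual protein or artefact is unsettled. If I see an NSD1 band of the right size that siRNA removes, the arm stays. If NSD1 is undetectable, I'll spend its libraries on independent siRNAs against the enzymes we do have.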